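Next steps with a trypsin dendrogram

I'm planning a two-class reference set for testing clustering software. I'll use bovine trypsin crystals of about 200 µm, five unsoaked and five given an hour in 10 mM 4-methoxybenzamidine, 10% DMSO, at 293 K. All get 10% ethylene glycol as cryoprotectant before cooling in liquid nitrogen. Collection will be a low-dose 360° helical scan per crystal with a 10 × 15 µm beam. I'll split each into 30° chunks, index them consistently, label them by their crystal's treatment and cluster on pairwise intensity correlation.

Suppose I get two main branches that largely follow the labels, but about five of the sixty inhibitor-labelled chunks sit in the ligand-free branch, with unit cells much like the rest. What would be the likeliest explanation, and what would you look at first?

Correlation clustering here relies on the small intensity changes caused by one small ligand. Each 30° chunk is incomplete and weakly exposed, so modest extra noise can put it in the wrong branch.

Uneven soaking would require the inhibitor to have missed part of a crystal. It has only about 100 µm to travel, which should take roughly minutes to a few tens of minutes, even allowing for uptake by the protein. At 10 mM it is also far above the micromolar dissociation constants typical of benzamidines. After an hour, the sites should be essentially full throughout.

The likeliest explanation is therefore ordinary misclassification of weaker chunks. Look first at their I/σ, scale factors, shared reflection counts and mean correlations with each branch. Check their scan positions too, since the beam may graze the crystal near either end. I would expect mediocre correlations with both groups and little preference between them. Keep the treatment labels, apply one quality filter to all 120 chunks, and recluster, counting any remaining strays as sorting errors.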